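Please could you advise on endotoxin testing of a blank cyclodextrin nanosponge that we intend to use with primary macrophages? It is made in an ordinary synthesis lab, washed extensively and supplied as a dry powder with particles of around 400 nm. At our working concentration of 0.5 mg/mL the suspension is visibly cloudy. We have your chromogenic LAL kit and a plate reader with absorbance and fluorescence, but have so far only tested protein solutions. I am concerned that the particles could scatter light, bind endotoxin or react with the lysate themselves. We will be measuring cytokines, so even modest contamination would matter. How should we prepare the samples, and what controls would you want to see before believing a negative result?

Test the whole suspension at several dilutions, alongside its supernatant. Supernatant alone can miss particle-bound endotoxin.

Suspend the powder at 0.5 mg/mL in endotoxin-free water using pyrogen-free consumables, vortex thoroughly, and test neat and at 1:2, 1:5 and 1:10. A reasonable target is below 0.05 EU/mL in culture, or 0.1 EU/mg. Testing at 1:10 then requires 0.005 EU/mL sensitivity, so check your kit's range.

Run these controls in duplicate:

- Include water and process blanks, plus standards with a correlation coefficient of at least 0.98.
- Measure particles without lysate at each dilution to correct for scattering.
- Spike each dilution with mid-curve endotoxin, and require 50 to 200% recovery.
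- Spike another portion several hours before centrifuging, then assay suspension and supernatant to reveal binding or masking.
- Compare results with and without glucan blocker, since glucans, including those from cellulose filters, activate LAL.

Believe a negative only when spikes recover at a dilution that can still detect your limit. If interference persists, try fluorescent recombinant Factor C, which avoids the glucan pathway but still needs spike controls, or TLR4 reporter cells.

In the macrophages, test particles with and without a TLR4 inhibitor, and include LPS with and without particles to reveal suppression. If the batch is contaminated, remake it with endotoxin-free water and depyrogenated glassware, because autoclaving will not reliably clear it.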